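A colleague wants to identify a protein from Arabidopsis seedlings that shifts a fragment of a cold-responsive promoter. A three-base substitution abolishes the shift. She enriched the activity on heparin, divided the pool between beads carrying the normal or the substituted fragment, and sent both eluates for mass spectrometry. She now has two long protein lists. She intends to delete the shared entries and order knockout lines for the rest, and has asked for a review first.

I would hold the order. Even a heparin pool contains so many nonspecific DNA binders that plenty will appear on only one list by chance. Some of the real factor can also stick to mutant beads, so deleting shared entries may delete the answer.

Repeat the purification with two rounds of binding, swapping bead types between them. This preclears both samples and takes the factor out of the control.

1. Prepare the heparin pool from the most active seedlings. Bring it to gel-shift salt conditions and titrate poly(dI-dC), starting near 15 µg/mL. Purer fractions need less.
2. Make two portions each of wild-type and mutant beads, all with equal DNA loading.
3. Incubate half the pool with mutant beads and half with wild-type beads for about an hour in the cold. Keep the supernatants.
4. **Move the mutant-bead supernatant to fresh wild-type beads, and the wild-type-bead supernatant to fresh mutant beads.** Incubate again.
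5. Wash these beads identically and elute in salt steps, reaching 1 M KCl if needed. Submit the active wild-type fraction and its mutant counterpart, which should be inactive.

Follow both rounds by gel shift. The first wild-type beads should remove most of the activity. If they do not, add beads or repeat that round in both halves. Abandon this design if mutant beads remove much of the activity or it cannot survive two incubations.

The lists will still be long, so rank candidates by spectral counts and distinct peptides against the control. Translate the leaders in vitro and test them singly and together, since subunits may be inactive alone. Look for the native shift and competition pattern, then confirm that antibodies supershift the seedling complex.

Support for this design comes from a single fly factor, where better starting material may also have helped, so let her gel shifts decide whether it suits this one.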